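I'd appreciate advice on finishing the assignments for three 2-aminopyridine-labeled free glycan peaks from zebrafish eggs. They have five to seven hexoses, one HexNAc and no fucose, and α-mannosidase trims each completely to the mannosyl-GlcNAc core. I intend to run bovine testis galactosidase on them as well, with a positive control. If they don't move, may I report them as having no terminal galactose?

Yes, you may. An unshifted peak is doubtful when an egg glycan has an antenna that might carry a Galβ1-4Gal cap, because such glycans can resist this galactosidase. Your peaks have no antenna GlcNAc, and complete trimming by α-mannosidase accounts for their outer hexoses as mannose. A terminal galactose would have stopped that trimming on its branch.

Run the normal digest with your usual control, without a capped standard or extra enzyme. If the peaks stay in place, report them as oligomannose glycans lacking terminal galactose.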